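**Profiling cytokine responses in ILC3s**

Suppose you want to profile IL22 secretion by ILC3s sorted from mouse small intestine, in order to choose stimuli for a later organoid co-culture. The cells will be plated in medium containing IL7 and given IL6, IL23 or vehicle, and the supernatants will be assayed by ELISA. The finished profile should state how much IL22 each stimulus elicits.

The IL6 entry needs more than a baseline subtraction. In mouse EL4 T cells, IL7 induces no IL22 by itself but increases the secretion induced by IL6. A contribution that requires both cytokines is absent from the baseline well, so it survives subtraction and is credited to IL6. Whether ILC3s behave this way is an open question that your own cells must answer.

Wash the cells and give them vehicle, IL7 at the maintenance dose, 10 ng/ml IL6, or both. Run IL23 with and without IL7 as a positive control. At 24 and 48 hours, measure IL22 by calibrated ELISA and divide by the viable cell count. Then compare IL6 minus vehicle with both cytokines minus IL7 alone.

If the cells stay healthy and these differences match, baseline subtraction is sound at that dose, using per-cell values. If the difference is larger with IL7, give IL6 two entries in the profile. If the ILC3s survive poorly without IL7, retain it and label the IL6 entry as conditional on IL7.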